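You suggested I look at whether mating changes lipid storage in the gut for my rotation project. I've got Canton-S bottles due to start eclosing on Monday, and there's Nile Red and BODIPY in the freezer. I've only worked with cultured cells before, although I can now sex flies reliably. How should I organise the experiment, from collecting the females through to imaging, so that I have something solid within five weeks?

Compare virgin and mated sisters in three independent cohorts, using week one to practise dissections and week five for analysis.

- Clear bottles and collect virgins within six hours at 25°C.
- At three days old, give half males for 24 hours, matching density. Flip every two days, keeping old vials, where larvae confirm mating.
- Check food daily, since virgin vials can grow microbial slime that stresses the gut and might skew your comparison. If it appears, try doubling the preservative Nipagin to about 3 g/L for both groups.
- Three days after mating, dissect 15 guts per group in PBS, at a consistent time of day.
- Fix in 4% formaldehyde for 30 minutes, wash, then stain for 30 minutes with DAPI and 1 µg/mL BODIPY 493/503, which is more droplet-specific than Nile Red. Avoid detergents and alcohols, which extract lipid.
- Rinse, mount with spacers and image within a day at fixed confocal settings.

Score droplet area fraction blind, analysing anterior and posterior regions separately because storage differs greatly.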